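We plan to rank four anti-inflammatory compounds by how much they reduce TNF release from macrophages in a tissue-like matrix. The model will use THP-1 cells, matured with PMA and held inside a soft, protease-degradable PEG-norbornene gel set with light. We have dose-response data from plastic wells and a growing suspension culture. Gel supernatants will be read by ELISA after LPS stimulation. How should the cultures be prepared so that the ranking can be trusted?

The ranking depends on having live macrophages, so we will encapsulate monocytes and differentiate them inside the gel. THP-1 macrophages made on plastic can survive encapsulation poorly, even under conditions that the monocytes tolerate well. Low TNF could then reflect a shortage of cells. Whether curing radicals or detachment cause the loss is unsettled, but our order exposes macrophages to neither.

1. We will suspend monocytes at 5 million/mL in precursor containing 7 mM norbornene groups on eight-arm PEG, 5 mM degradable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP.
2. Gels will be cured for 2 minutes at 365 nm and 10 mW/cm².
3. Each will receive 500 µL of RPMI culture medium with 200 nM PMA for 72 hours. Some will be kept without PMA as controls.
4. Spare gels will be live/dead stained on days 1, 3 and 7.
5. Four gels will be digested in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, and the cells pelleted at 150 × g for 5 minutes. We will compare CD11b and CD68 by flow cytometry with untreated controls and macrophages made on plastic.
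6. Assay gels will be washed twice before receiving compounds and LPS. TNF will be expressed relative to stimulated vehicle controls, with viability reported for each treatment.

Survival results differ between labs, so before screening we will cast about three gels in each order, measuring viability before casting and on days 1 and 3. We will also replate some harvested macrophages. If those die too, the harvest or PMA treatment needs improvement. If both orders fail, we will troubleshoot the gel and cure.

We will rank the compounds only once the gels are shown to hold viable, differentiated cells.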